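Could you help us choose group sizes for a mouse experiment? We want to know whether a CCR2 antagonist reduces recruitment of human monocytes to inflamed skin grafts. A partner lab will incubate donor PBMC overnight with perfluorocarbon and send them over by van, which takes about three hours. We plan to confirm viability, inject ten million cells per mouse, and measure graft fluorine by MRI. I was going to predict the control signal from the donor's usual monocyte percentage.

Your predicted signal rests on a monocyte percentage from unlabeled cells. One such labeling and shipping protocol cuts the measured CD11b+CD14+ fraction of human PBMC roughly tenfold while viability holds steady. If that reflects missing cells, your controls could have too little signal to reveal any inhibition.

Have your partner send labeled and unlabeled cultures from the same donor, handled identically. On arrival, use beads to count live CD45+ HLA-DR+ CD33-bright monocytes, without requiring CD14. Calculate the dose and expected signal from the labeled yield, and only then choose your group sizes.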